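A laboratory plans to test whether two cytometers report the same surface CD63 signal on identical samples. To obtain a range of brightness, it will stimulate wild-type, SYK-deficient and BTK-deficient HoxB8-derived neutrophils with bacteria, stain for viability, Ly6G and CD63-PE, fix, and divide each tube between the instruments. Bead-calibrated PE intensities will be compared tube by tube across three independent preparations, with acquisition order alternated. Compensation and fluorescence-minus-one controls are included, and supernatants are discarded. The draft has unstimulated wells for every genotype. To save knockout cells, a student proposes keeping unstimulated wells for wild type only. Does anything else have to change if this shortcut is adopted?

Each tube is stained, fixed and then split, so the comparison is between two readings of the same cells. The genotypes are there to spread those readings along the PE axis. The habit of giving every genotype its own unstimulated well comes from degranulation experiments, where the result is a rise over baseline and a knockout might rest at a different level from wild type. Here I can't find a calculation that uses that baseline. If SYK-deficient cells happen to have unusual resting CD63, both cytometers receive cells with that same property, and the difference between instruments remains interpretable.

I do wonder about losing the dim end of the range, since background and detector sensitivity often separate instruments there. But unstimulated wild type still supplies resting cells, and stimulated knockouts should fall at low or intermediate brightness to the extent that their responses are impaired. Resting knockouts would probably add points close to resting wild type. Even if the knockouts respond more strongly than expected, the span from resting to stimulated wild type survives. There will be fewer pairs, but still three independent preparations.

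Could the controls depend on the missing wells? Compensation needs positive and negative populations with matching autofluorescence within each single-stain control, which doesn't require resting cells of every genotype. The fluorescence-minus-one controls define background in the PE channel, a job that unstimulated, fully stained cells weren't doing anyway. A genotype difference in autofluorescence or Ly6G staining travels with both halves of the tube, and if the instruments register it differently, the stimulated knockout pairs can still show that. Signal drift after fixation could imitate an instrument bias, but alternating acquisition order already addresses it. With the supernatants discarded, there is also no release assay waiting for a matched baseline.

The shortcut gives up the ability to say how much each knockout responded to bacteria, which this study isn't asking. I would keep unstimulated wells for wild type only and run everything else as drafted.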